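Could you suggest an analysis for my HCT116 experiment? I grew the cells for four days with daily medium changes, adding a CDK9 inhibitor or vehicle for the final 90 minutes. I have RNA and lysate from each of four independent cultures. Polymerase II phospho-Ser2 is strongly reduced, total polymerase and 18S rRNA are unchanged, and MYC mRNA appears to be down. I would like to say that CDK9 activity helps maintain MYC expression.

A straightforward comparison of treated and vehicle cultures will do. Direction becomes doubtful when cells have spent many hours or days in an inhibitor, long enough for the target's activity or the transcript itself to bounce back. Yours saw the compound for only 90 minutes, and your lysates confirm inhibition at collection. The preceding days of growth gave them no opportunity to adapt to it.

Start by averaging technical replicates and calculating ΔCt as the MYC Ct minus the 18S Ct. Within each independent experiment, subtract the vehicle ΔCt from the treated ΔCt. Take the mean of those four differences and its 95% confidence interval, then convert each to a fold change by raising two to its negative. This assumes that both primer pairs amplify with close to full efficiency.

Present the result beside the phospho-Ser2 blot, with the exposure time in the legend. MYC mRNA is short-lived, so a prompt fall is what reduced transcription should produce. If the interval lies below one, your interpretation is reasonable, subject to the usual qualification about the inhibitor's selectivity.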